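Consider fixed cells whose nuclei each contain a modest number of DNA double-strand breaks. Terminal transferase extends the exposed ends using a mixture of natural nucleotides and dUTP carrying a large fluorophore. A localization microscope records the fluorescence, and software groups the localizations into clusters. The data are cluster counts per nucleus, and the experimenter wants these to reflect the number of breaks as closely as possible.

Suppose each addition independently carries dye with probability p = rD/(rD + N), where D and N are the dye and natural nucleotide concentrations and r is the dye nucleotide's relative incorporation efficiency. A tail of n additions is invisible with probability (1 − p)^n. Since r appears small, brief apoptosis recipes with high N lose ends. Raise both p and n by using 50 µM dye-dUTP against 10 µM total dNTPs for about 12 hours at 37 °C. This mechanism is inferred, so vary N and time, checking that background-subtracted counts plateau.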